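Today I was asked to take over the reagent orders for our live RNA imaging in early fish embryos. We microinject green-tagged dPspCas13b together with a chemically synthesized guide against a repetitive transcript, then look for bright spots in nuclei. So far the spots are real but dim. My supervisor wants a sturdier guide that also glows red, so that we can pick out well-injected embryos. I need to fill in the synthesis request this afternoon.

My habit from Cas9 would be to protect both ends and put Cy3 wherever is convenient, but that risks spoiling the direct repeat that Cas13 must recognize. In PspCas13b guides the repeat is at 3′, and Cy3 there can eliminate the spots even in brightly red embryos. I will request Cy3 on the 5′ spacer end and a completely native repeat. The dye alone should improve contrast, so spacer-end 2′-O-methyl phosphorothioate is optional. This rests on limited testing, so I will compare green spots with those from our current guide.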